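Anything attached to a protein can obstruct its usual interactions or provide new ones, even when its abundance looks normal.

**Gain.** The enzyme Parkin normally needs its catalytic activity to gather on damaged mitochondria. Give an inactive mutant a self-associating tag and it gathers anyway, probably because each docked molecule brings companions. Catalysis then looks unnecessary.

**Loss.** In the parasite Toxoplasma, a fluorescent tag designed to destroy a kinase on command can impair gliding beforehand, probably through its size. Destroying the kinase makes gliding no worse, so it looks dispensable.

Both mistakes assign a fusion's behaviour to the unmodified protein.

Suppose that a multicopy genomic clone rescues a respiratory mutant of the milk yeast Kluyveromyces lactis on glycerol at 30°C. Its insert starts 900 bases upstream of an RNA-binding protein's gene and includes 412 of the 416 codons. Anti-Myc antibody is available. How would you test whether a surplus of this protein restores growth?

The clone encodes a modified protein, so its effect could come from the modification as well as the amount.

| Part | Parkin | Toxoplasma | Library hit |
|---|---|---|---|
| Attachment | Self-associating tag | Fluorescent degradation tag | Vector-encoded tail |
| Readout | Recruitment | Gliding | Growth |
| Possible error | Catalysis dismissed | Kinase dismissed | Normal gene credited with rescue |

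A smaller tag helps in the first two cases. In budding yeast screens, however, even a short C-terminal epitope can reproduce a junction's effect and falsely confirm dosage suppression. The mechanism is unknown, and in K. lactis this remains a possibility to check.

Read both insert–vector junctions and translate to the first stop, treating the product as a mutant allele. Next, clone all 416 codons and the native stop, untagged, with the gene's promoter and 3′ UTR, in the same vector. Compare it with the library clone, empty vector and any Myc version on the same glycerol plates. Credit surplus normal protein only if the untagged gene gives similar growth.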